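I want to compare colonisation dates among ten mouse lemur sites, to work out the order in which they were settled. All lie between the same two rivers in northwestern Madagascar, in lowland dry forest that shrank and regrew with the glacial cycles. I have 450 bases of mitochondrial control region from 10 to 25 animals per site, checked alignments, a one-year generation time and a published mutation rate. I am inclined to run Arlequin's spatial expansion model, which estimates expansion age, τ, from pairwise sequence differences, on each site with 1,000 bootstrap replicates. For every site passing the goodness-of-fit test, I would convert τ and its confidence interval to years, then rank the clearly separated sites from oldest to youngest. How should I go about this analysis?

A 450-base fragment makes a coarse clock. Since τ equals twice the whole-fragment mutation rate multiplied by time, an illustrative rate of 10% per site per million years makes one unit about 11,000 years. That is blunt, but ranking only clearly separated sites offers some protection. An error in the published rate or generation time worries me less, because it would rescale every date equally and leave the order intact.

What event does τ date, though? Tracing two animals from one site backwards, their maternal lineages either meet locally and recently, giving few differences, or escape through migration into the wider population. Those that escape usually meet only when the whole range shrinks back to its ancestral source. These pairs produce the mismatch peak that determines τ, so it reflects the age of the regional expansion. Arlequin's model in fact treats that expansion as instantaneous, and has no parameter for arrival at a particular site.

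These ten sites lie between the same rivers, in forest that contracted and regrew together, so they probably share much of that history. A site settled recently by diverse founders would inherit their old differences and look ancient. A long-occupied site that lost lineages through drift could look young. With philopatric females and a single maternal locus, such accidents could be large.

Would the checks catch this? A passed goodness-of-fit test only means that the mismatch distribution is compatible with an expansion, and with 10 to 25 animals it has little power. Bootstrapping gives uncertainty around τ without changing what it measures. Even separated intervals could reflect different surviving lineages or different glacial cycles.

That last possibility should be visible in the sequences. Two expansions could leave one cluster of moderately different pairs and another of very different pairs, with drift deciding their proportions at each site. A single τ cannot describe both. It took experiments to find, on evidence that is still thin, that the estimate usually settles on the larger cluster while the test raises no objection. Reporting all ten values as one regional age could therefore blend separate events. The telltale signs would be two nonzero peaks recurring within sites, or τ values falling into two groups.

Begin by overlaying each site's mismatch distribution with its fitted curve, and plot the pooled data too. Use τ only if there is one consistent nonzero peak. Otherwise, compare your curves with spatial simulations of single and successive expansions, and give each supported event its own broad date. Seek nuclear confirmation, since secondary contact can mimic a second expansion. I cannot tell beforehand how many peaks you have, but I am sure these values alone cannot order settlement.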